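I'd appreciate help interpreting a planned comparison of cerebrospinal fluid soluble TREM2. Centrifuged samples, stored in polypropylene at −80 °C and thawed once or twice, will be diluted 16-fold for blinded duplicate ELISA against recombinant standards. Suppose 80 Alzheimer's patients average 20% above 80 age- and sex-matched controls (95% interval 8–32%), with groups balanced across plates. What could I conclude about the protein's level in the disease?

I'll start with the amounts. Soluble TREM2 in cerebrospinal fluid is typically a few nanograms per millilitre, depending on the assay, so a 16-fold dilution gives roughly 100–300 pg/ml. That suits a sensitive sandwich ELISA. A 100 µl well holds a few tens of picograms, around a femtomole, against probably tens of femtomoles or more of usable capture antibody. I therefore don't expect saturation, which would in any case tend to shrink a difference. The dilution also brings total protein down to roughly 20–30 µg/ml, leaving little room for matrix interference.

Next I wonder about losses in storage. To manufacture this result, controls would have to lose about 17% more of their protein than patients. Soluble TREM2 is reasonably stable through one or two thaws, and polypropylene at −80 °C is suitable storage. Even if a second thaw cost 5% and every control had one more thaw than every patient, it would explain only about a quarter of the difference. Realistic imbalances would contribute much less.

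I also consider whether the recombinant standard reacts differently from the native, glycosylated protein. That could shift the absolute concentrations appreciably, but a common scaling factor cancels in the ratio between groups, and balancing the plates protects that ratio against plate differences.

I would conclude that mean cerebrospinal fluid soluble TREM2 is higher in these Alzheimer's patients than in comparable controls, by about 20%, with 8–32% compatible with the data. That interval implies a spread between individuals of roughly 35–40%, so the groups will overlap substantially. The result supports a modest elevation associated with the disease in the population sampled, although it would not make a useful diagnostic test alone or show that the protein drives the disease.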